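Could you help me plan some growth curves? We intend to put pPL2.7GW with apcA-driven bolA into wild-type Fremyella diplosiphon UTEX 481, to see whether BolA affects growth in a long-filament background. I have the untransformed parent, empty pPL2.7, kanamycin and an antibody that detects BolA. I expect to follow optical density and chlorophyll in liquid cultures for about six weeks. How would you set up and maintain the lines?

Most people would start by putting both transformants in 50 µg/ml kanamycin, and that could cost you the overexpressor. In SF33, this construct causes lysis at doses far below what the empty-vector strain tolerates. In ΔrcaE, cultures can grow initially at about 20 µg/ml and lyse a few transfers later. Those hosts grow and overexpress at 3.5 and 6 µg/ml respectively. Neither figure is established for UTEX 481, so be prepared for similar trouble and find your own dose.

1. Prepare medium at 50, 25, 12.5, 6.25, 3.13 and 1.56 µg/ml, a twofold series down to 1/32 of the usual concentration.

2. Inoculate the bolA line, the empty-vector line and the parent into each at similar densities. The empty vector shows what a resistant strain normally withstands, and the parent shows where selection stops working.

3. Passage them several times, keeping each at its assigned concentration. Don't choose from the first round of growth.

4. Pellet a sample at every passage. Blue or pink pigment in the supernatant is a practical sign of lysis.

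5. Immunoblot the surviving bolA cultures at your candidate doses alongside empty-vector cells.

6. Compare the lines. Lysis of the bolA line where the empty-vector line grows tells you that the dose is a problem. It can't tell you whether too much BolA or impaired resistance is responsible, and you can proceed without settling that.

7. Fix the dose before starting your curves. If the bolA line stays healthy and still overexpresses at 50 µg/ml, keep that. Otherwise, take a lower concentration that preserves growth and overexpression while suppressing the parent. If none meets all three conditions, either rebuild the construct or run the curves at a tolerated dose while monitoring plasmid retention.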